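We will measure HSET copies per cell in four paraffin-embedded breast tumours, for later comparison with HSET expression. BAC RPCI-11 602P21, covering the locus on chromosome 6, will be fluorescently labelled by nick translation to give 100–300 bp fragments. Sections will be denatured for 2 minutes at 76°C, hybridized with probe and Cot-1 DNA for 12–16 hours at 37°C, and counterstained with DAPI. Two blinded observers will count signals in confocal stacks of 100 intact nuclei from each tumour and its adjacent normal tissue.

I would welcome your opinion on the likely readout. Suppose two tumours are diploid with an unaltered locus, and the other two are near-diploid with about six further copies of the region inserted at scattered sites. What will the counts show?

Let's begin with what makes one spot. The BAC covers a long stretch around HSET, its 100–300 bp fragments can penetrate tissue after the usual dewaxing and pretreatment, and Cot-1 DNA suppresses the repeats. Each copy of the region should give one compact signal. Because the extra copies are scattered, most will be far enough apart to resolve, so we expect two original spots plus about six more.

Could extra copies of the whole of chromosome 6 mislead us? A single probe cannot distinguish those from regional gains. However, reaching eight spots that way would take about six extra chromosomes, whereas these tumours are near-diploid with inserted copies. We are also measuring HSET copies per cell, which is the relevant quantity for expression however the copies arose. A centromere 6 probe would help classify an unknown gain, but it would not change these counts.

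We should also consider lost signals. Sectioning cuts through nuclei, and some spots overlap or hybridize weakly. Scoring intact nuclei through confocal stacks removes most of the truncation and overlap, provided the sections are thick enough to contain whole nuclei. The adjacent normal tissue shows us the detection efficiency. Even a rough loss of 10–20% would leave six or seven spots against slightly under two, so the distinction is secure.

We should therefore see about two signals per nucleus in all four normal tissues and in the two unaltered tumours, with averages perhaps slightly below two. The other two tumours should show about eight separate signals per tumour nucleus, commonly six to eight, or roughly four times their matched normal tissue. Any stromal cells or lymphocytes scored among them will show two. The counts should reflect the copy numbers well enough for the planned comparison with expression.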